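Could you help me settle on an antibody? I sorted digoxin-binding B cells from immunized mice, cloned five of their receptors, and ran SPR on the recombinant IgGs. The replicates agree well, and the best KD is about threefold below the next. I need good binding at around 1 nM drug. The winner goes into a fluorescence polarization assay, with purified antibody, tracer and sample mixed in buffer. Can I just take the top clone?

Yes, take it forward. I would hesitate if you were putting it back on B cells as their receptor. There, SPR can misorder clones even when the antigen is monomeric and surface expression is matched, and you would choose from titrations and dissociation curves on those cells.

Your antibody will be free in buffer, however, so you have already measured the relevant form. Titrate it against a fixed amount of tracer, choose a subsaturating concentration with a clear polarization shift, and run digoxin standards spanning 1 nM. You have no need to build cell lines.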